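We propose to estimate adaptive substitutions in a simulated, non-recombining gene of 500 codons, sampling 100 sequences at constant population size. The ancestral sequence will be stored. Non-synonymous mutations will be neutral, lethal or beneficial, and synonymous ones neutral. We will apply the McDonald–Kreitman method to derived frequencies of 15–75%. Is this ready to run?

Misassigned ancestral states are the usual worry, but you store the ancestor. More interesting is the trimming, since any selective removal can skew what remains. Washing salty soil fractions, for example, strips out carbon that should have been measured.

For your upper cutoff to inflate adaptation in that way, sweeps must fix weakly deleterious mutations whose signal lies above 75%. Your model has none. Lethal mutations cannot hitchhike, and neutral ones are already represented at middle frequencies.

Go ahead with 15–75%. Divide the non-synonymous polymorphism count in that range by the synonymous count plus one, multiply by synonymous divergence, and subtract the result from non-synonymous divergence to obtain your estimate.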